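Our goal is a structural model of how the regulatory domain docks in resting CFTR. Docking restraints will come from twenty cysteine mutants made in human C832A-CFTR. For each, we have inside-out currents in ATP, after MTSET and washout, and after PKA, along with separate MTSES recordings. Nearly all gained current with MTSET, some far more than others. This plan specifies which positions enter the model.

Restraints will be chosen only after recording C832A alone identically. MTSET raises its current two- to threefold with or without PKA, so accepting every lasting increase would create false contacts.

From leak-subtracted currents, we will calculate F = I(after MTSET)/I(ATP alone) and shortlist only positions significantly exceeding the parent, expecting roughly ten- to twentyfold. Alanine substitutions will then test those side chains.

MTSES recordings will supply no restraints, because 50 µM strongly and irreversibly inhibits the parent. Since evidence is thin and varies among laboratories, we will remeasure both effects.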